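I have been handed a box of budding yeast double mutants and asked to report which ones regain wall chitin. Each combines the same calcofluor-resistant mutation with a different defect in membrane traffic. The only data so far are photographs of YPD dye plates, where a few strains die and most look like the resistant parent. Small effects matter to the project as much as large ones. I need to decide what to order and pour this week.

Calcofluor sensitivity depends on the medium and on a strain's other defects as well as on its chitin. That means I cannot yet call the healthy strains negative, since YPD at 50 µg/mL can conceal partial recovery. Nor would I trust new hits at 100 µg/mL, where a trafficking defect can be enough to stop growth.

So I will stay near 50 µg/mL and move to synthetic complete agar, on which cells are said to build more chitin. I must add potassium phosphate, pH 7.0, to 70 mM before the dye, or the dye will precipitate.

Only a few mutants in one background support this choice, so a small pilot comes first. I want the lowest concentration at which chs6Δ apl6Δ grows worse than chs6Δ while chs6Δ apl1Δ is unharmed. Then I can spot the whole box in tenfold steps at 30°C, with matching dye-free plates, and photograph on days two and three.

Anything repeatedly more dye-sensitive than its parent goes forward, along with borderline strains. I will report restoration only where alkali extraction and chitinase digestion yield more N-acetylglucosamine per milligram of cells than the parent gives.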